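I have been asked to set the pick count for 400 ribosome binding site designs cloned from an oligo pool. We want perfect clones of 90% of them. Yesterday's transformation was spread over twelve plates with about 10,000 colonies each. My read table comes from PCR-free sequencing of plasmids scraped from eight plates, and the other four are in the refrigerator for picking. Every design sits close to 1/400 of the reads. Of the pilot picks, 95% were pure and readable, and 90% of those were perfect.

My first thought is to treat picks as random draws from the read table. Does the table describe the colonies I will be choosing among?

It might not if it came from the amplified oligos. Cloning can change abundances so much that a forecast from that stage is far too hopeful, and further picking does little for the depleted designs. These reads, however, came from about 80,000 colonies of the very transformation I will pick from. Whatever ligation, transformation and plating did is already in the counts, so I can use them as they stand.

The chance that one pick gives a usable, perfect copy of a particular design is about 0.95 × 0.90 / 400, or 0.00214. With such even frequencies, expected coverage is approximately 1 − (1 − 0.00214)^N. Reaching 90% takes about 1,080 picks.

I will fill thirteen 96-well plates, making 1,248 picks and giving expected coverage near 93%. That leaves some room for chance and small differences in abundance. The refrigerated plates hold plenty of colonies, so I can start today.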